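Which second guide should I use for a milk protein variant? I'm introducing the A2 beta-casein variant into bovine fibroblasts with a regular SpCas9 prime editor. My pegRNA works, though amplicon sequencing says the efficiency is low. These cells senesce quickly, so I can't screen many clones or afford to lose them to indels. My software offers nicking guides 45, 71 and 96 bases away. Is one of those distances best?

Before choosing a distance, check whether the software searched only NGG PAMs. Guides that far away generally nick unedited DNA too, and simultaneous nicks promote indels. You would prefer a PE3b guide, which matches the edited allele and mostly nicks once the edit is present. Such a guide may be sitting beside an NAG, which your editor recognizes weakly but sometimes well enough.

Paste in the A2 sequence and look along the strand opposite your pegRNA protospacer for 20 bases followed by either NGG or NAG. Keep hits where your variant changes the protospacer or creates the PAM, even right beside the pegRNA nick. New PAMs and changes in the ten PAM-proximal bases are best, with NGG breaking ties. Turning NAG into NGG is only partly selective. Order these first, and use your existing three as backups.

There is little evidence on NAG guides, and a single-base change may discriminate imperfectly. Sequence replicates with untreated and pegRNA-only controls. Among guides that improve editing and meet your indel limit, take the best ratio of precise edits to indels. If none does, skip the nick.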